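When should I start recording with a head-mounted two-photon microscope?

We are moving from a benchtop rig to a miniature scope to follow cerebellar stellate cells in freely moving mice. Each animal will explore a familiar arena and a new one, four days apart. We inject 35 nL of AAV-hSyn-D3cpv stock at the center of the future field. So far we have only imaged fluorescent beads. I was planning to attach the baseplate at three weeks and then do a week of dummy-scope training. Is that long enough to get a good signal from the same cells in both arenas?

**Best answer:** It is probably far too long. Changing the microscope does not change what this virus does to nearby interneurons. They give enough signal by days 3–4, but may be usable only to around day 6, or around day 12 with mannitol. Axonal blebbing is followed by death within 2–4 days, so your first recording could come weeks after you lose them.

Start from the end date instead. Call injection day 0, and aim to finish by day 5 without mannitol or day 10 with it. Your latest start is deadline − (sessions − 1) × spacing. Two sessions four days apart would have to start by day 1 without mannitol, which is impossible, or by day 6 with it. I would choose days 5 and 9.

With animal-care approval, give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. Get handling, injection habituation and familiar-arena exposure done before surgery. For your week with the dummy scope, implant a headplate that can carry it in an earlier operation. After the virus and window, allow about three days of recovery, then align the baseplate and map cells around day 4 if the mouse is well.

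Run a pilot first, because the evidence behind these dates is sparse, and the mannitol estimate applies to windows placed 24 hours after injection. From day 3, take stacks of the same cells every two to three days, using the benchtop rig if you need its resolution. Watch for beaded basket axons, swollen somata and disappearing cells, and put your deadline two to three days ahead of the first sign. Book later sessions only if the pilot supports them.

In the real cohort, repeat the stacks at both sessions and around day 12, and flag recordings made just before damage. Check fields you have never scanned, since damage there points away from the laser. Do not take moderate brightness or normal resting calcium as reassurance. Finally, counterbalance arena order, or failing cells could look like a novelty effect.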